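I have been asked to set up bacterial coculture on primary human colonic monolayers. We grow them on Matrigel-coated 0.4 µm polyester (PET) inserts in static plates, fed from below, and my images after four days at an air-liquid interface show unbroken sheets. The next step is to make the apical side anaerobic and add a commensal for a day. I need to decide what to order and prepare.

My healthy aerobic images cannot justify keeping these inserts. On them, anaerobic air-liquid culture opens damaged patches, and even harmless bacteria can then kill or detach most cells. I need 8 µm PET carrying a dried collagen film, since large pores alone prevent confluence.

I will plasma-treat the membrane for 5 minutes, apply 5% aqueous aminopropyltriethoxysilane for an hour, wash, apply 1% glutaraldehyde for 30 minutes, and air-dry. On it, I will gel 200 µL of neutralized 1 mg/mL collagen I in a 12 mm mold (37 °C, 30 minutes), then dry it at 40 °C for at least 5 hours. After rinsing, I will mount it on an oxygen-impermeable insert, disinfect, rinse again, and coat with 1% Matrigel.

The cells get six days submerged and four under air before anaerobic plugging, with 20 ng/mL Wnt-3a and 33 ng/mL vasoactive intestinal peptide from airlift onward.

The evidence is thin, so I will pilot each donor through the full exposure beside standard inserts, imaging whole membranes because viability stains miss detached cells.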